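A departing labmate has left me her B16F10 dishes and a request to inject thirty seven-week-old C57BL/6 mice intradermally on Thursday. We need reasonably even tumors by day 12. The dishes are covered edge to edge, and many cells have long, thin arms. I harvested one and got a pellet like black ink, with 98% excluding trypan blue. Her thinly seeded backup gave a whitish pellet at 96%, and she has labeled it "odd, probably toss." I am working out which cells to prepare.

Two pellets this different can come from one stock because B16F10 changes as it crowds. At around 80–100% confluence it darkens and puts out dendrites, probably as it differentiates and slows. Its membranes stay intact, so trypan blue approves cells that will give me undersized or absent tumors. I would have picked the black ones as the more convincing melanoma, but those are the dishes to throw away.

The whitish backup is my candidate. I will check that it has had three to five passages, all below 80%, and expand it across enough dishes to keep it there. If its history is unknown, or any spin comes down black, I will thaw a vial and move the date.

On the day, I need at least 95% viability and 2 × 10^5 live cells per mouse, injected from ice within an hour into pink shaved skin. By day 4, over 90% should have tumors above 2 mm. Color is only a marker, with thin evidence on how much it predicts, so I will file a pellet photograph with the measurements.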